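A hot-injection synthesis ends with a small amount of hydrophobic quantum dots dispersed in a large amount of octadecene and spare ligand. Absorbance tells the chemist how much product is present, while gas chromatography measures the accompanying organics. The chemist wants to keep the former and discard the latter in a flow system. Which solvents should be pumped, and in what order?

Start from miscibility. A solvent that dissolves oil readily cleans well but removes the film that anchors dots. Ethanol therefore captures poorly, as its agglomerates cannot attach unassisted. Methanol barely mixes with octadecene, allowing dot-laden oil to spread over hydrophobic surfaces.

The order follows. Feed crude with methanol onto nonporous octadecyl-silanized beads. Rinse with roughly two elution volumes of methanol, one volume being what flushes out 99.5% of a dye pulse. Then use half a volume of ethanol, and collect in hexane. Few formulations have been explored, so first check that beads shaken with crude and methanol become fluorescent.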